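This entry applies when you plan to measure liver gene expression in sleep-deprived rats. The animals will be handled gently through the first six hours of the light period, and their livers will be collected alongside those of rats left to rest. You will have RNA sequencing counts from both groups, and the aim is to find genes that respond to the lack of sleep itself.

1. Pilot intake and weight against baseline and resting controls. Mice can finish about 5% light with little extra eating, although labs disagree and intake can more than double. Check rats for both, since either could masquerade as a sleep effect.
2. If rats overeat, match intake or remove both groups' food to equalize feeding, then reweigh.
3. If weight drops, try supplemental feeding or sleeping controls fasted to the same loss, since equal intake can leave a deficit. Neither remedy is proven.
4. Set aside genes that fasting also shifts as possibly metabolic.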